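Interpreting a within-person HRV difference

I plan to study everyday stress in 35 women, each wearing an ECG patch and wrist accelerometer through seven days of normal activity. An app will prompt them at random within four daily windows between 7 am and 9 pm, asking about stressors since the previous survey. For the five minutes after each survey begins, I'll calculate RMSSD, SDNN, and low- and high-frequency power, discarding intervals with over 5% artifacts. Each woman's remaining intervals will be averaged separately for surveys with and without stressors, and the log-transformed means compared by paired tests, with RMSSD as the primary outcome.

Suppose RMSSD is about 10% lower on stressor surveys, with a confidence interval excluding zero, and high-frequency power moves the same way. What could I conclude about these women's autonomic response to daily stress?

Let's start with where five-minute HRV comes from: people sitting or lying still, breathing quietly, with a settled heart rate. Reading a difference as a vagal response to stress relies on those conditions matching. Our women may be standing, walking, talking or just off the stairs, and a clean ECG from any of these passes the artifact filter.

So we ask whether stressor surveys catch different circumstances. They plausibly do, since stressors cluster around work, commuting and childcare, while quiet spells on the sofa tend to produce a "no". Random prompts sample that imbalance faithfully, and pairing removes only differences between women. How much would we need? If being upright or moving lowers RMSSD by roughly 30 to 50%, then about 15 to 30 percentage points more such intervals could produce our whole effect. A smaller imbalance, combined with time of day, could supply much of it. High-frequency power offers little reassurance, because it tracks nearly the same beat-to-beat variation and falls for the same reasons.

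The laboratory method also relies on knowing when the stress happens. Our stressor could have ended hours earlier, whereas vagal changes act within seconds and often recover within minutes. We are therefore sampling some mixture of continuing stress, rumination and completed recovery.

We could conclude that these women's RMSSD is about 10% lower at surveys reporting a recent stressor, but we couldn't yet call that their autonomic response to stress. We should model individual intervals within each woman, adjusting for time of day and accelerometer activity during and just before the window, then check still periods alone. The wrist distinguishes sitting from standing poorly, so we should add a thigh sensor or ask about posture, along with talking and stressor timing. A difference that survives would support lower vagal modulation following everyday stressors.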